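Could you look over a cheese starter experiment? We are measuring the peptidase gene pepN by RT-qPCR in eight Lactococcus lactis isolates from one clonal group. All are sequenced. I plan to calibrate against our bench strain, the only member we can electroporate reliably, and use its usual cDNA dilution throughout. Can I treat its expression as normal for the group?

First find out why only that strain electroporates well. It may lack a restriction-modification system that destroys incoming DNA and methylates promoters in its relatives. That makes BM110 an outlier in group B Streptococcus: it lacks SagCOH1II, which raises nanR transcription in about 90% of its clonal lineage.

Compare restriction-modification genes across your assemblies, counting only intact ones. If everyone shares the same active systems, this bias does not arise. Otherwise, confirm activity with an enzyme blocked by the relevant methylation, which should cut only noncarrier DNA. Then look for the recognition motif immediately upstream of pepN. At prevalence p, expect 8 × p carriers.

Don't borrow the direction from nanR. Your gene could rise, fall or, quite likely, stay unchanged. Run cDNA dilution series from a carrier and a noncarrier before fixing dilutions. An F-fold increase brings Cq forward by log2(F) cycles at full efficiency.

Keep both controls in every run and compare normalized expression by carriage, counting each isolate once. If your bench strain is a noncarrier, other noncarriers should match it. If they don't, seek another cause.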